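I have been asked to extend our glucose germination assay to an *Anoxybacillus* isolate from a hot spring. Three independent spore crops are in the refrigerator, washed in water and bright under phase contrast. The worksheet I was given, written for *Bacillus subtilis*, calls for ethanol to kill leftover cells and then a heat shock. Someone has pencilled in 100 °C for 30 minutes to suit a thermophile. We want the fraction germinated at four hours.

Before treating anything, I must split each crop four ways: untreated, ethanol only, heat only, and ethanol then heat. In the related *Geobacillus* and *Parageobacillus*, each treatment activates spores alone, but the worksheet's sequence pushes sugar-triggered germination to 5% or below, despite rinsing in between. That evidence covers few strains and does not reach *Anoxybacillus*, so my own portions must decide.

For ethanol, I will use 50% for an hour at 25 °C, then wash four times with water. For heat, I will use the pencilled conditions and chill on ice. Each portion then goes into buffer at 55 °C, with and without 100 mM glucose. I will score 100–150 spores at the start and after four hours, treating grey and dark ones as germinated and anything under about 5% as unquantifiable.

If a single treatment works, it becomes our only activation. If the doubly treated portion alone among the treated ones stays bright, the worksheet is at fault. I would plate those spores on rich agar before calling them dead.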